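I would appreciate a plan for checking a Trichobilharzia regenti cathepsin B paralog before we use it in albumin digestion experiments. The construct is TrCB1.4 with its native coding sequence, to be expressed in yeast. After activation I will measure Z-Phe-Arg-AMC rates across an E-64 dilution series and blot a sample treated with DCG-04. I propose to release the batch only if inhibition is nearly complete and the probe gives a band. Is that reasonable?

Yes, use both requirements. They give the wrong answer for TrCB1.6 after its missing catalytic cysteine has been engineered back, because that unstable enzyme cleaves substrate while partly resisting E-64 and showing no probe labeling. There, the verdict rests on comparison with the identically processed inactive parent. You have native TrCB1.4, which is naturally active, and both tests are valid for it.

Activate the protein by your normal procedure and confirm cleavage above a no-enzyme blank in buffer containing DTT. Preincubate aliquots with your E-64 series for 15 minutes, keep a solvent control for the same period, and then add substrate. Label another aliquot with DCG-04, and run an E-64-pretreated sample next to it to show that the band depends on the active site.

If substantial activity survives excess E-64, or the band is missing, hold the batch and check the reagents and purification. If inhibition is nearly complete and the expected band appears, release it for the albumin work.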